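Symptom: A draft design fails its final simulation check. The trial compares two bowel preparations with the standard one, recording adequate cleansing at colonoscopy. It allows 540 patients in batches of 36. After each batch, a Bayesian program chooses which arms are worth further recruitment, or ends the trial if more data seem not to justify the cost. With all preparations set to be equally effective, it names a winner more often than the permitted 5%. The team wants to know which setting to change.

Most people first lower the stopping threshold so that trials run longer. That may not be enough, because dropping arms by expected loss can raise familywise error even when every trial reaches full size. The likely reason, not directly tested, is that an arm closed after a lucky start stays selectable with its estimate uncorrected. Recalibrate in this order.

1. Check the calculation. Each arm has a Beta(1 + responses, 1 + failures) posterior. Each possible decision lists the preparations beating control by your margin, and P is the highest posterior probability that a decision is correct. For every permitted set of continuing arms, average the updated P over the next batch's beta-binomial predictions and subtract the current P. Continue the set with the largest gain.

2. Simulate all 540 patients in a single stage. Require adequate power and error comfortably below 5%. Otherwise, change the size or margin.

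3. Turn dropping on, leaving stopping off. Under the null, increase the first stage from 36 to 72, then 108 and so on, until error is within 5%. This is the main repair, and it may take several batches.

4. Check power under the improvement you hope to detect. For both scenarios, store the gain and best decision at every stage.

5. Replay the stored trials across a grid of C/Q, the cost of a stage divided by the loss from a wrong decision. End each trial when its gain is at most C/Q. Keep the largest value that meets the error and power targets.

6. Validate with fresh random numbers. With 5,000 trials, an error estimate near 5% has a standard error of 0.3 percentage points.

7. Simulate keeping every arm as well. Dropping can save patients when one arm is far worse, but may cost patients otherwise.

These steps assume outcomes are known promptly. Repeat them whenever the design changes.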